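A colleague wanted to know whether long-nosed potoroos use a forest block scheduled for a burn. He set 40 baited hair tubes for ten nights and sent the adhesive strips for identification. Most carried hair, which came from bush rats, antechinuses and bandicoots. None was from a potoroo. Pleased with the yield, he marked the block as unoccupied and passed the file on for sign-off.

I would not sign this yet. A tube samples only animals willing to push into it, so abundant rat hair proves that the adhesive works while leaving potoroo behaviour unknown. Residents could be walking past every night.

He needs the same tubes, bait and exposure time at sites known to hold potoroos. Because hair cannot separate visits, he should treat each ten-night tube deployment as one unit. The fraction of working tubes yielding potoroo hair there is p, and his chance of detection here is P = 1 − (1 − p)^40. If p were 0.01, for illustration, P would be only about a third. The effort for confidence C is ln(1 − C)/ln(1 − p), or about 300 deployments for 95% at that rate.

He should report P with its uncertainty, noting that patchy activity makes it optimistic. A low value leaves the block unresolved and calls for a better method. Method rankings are inconsistent across research groups, so he should test tubes against an alternative on occupied ground before choosing.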